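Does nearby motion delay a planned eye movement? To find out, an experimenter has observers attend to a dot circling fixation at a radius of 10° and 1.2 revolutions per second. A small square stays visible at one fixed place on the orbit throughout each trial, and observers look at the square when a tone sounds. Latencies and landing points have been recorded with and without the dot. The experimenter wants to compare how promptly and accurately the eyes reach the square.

A goal circling at radius R and rate f travels at v = 2πRf. Saccades aimed at it fall increasingly short, apparently as v rises. Keeping amplitude at 85% of the radius requires v below roughly 20°/s, which gives f ≤ 20/(2πR).

Here, however, the goal is the fixed square. Its speed is zero, so amplitudes should be near normal and this ceiling does not apply. The dot need only remain below attention's limit of about 2 revolutions per second. Keep the rate, compare latencies as usual, and measure landing errors from the square.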